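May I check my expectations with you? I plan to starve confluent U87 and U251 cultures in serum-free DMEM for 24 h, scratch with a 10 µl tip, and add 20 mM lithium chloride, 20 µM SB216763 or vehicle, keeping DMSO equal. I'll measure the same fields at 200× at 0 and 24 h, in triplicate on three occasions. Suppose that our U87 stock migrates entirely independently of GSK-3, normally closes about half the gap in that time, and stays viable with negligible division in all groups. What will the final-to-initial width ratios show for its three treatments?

What we physically measure is the distance between two cell fronts. It can shrink through crawling, spreading or division, and it can widen if cells die or retract. You have stipulated good viability and negligible division, so the ratio mainly reports movement. Closing half the gap also leaves us room to see either slowing or acceleration.

Now we take GSK-3 out of the motility machinery. Both drugs can still inhibit the enzyme and stabilize β-catenin, but that has no effect on how these cells migrate. Any difference would need another route. Lithium is the stronger candidate, since 20 mM LiCl adds roughly 40 mOsm and also inhibits inositol monophosphatase. That is an osmotic rise of only about 12%, to which cells normally adjust early in a 24 h assay, and DMEM supplies inositol, which buffers against depletion. SB216763 could affect other kinases at 20 µM, but nothing here points to one that limits migration. To move a ratio from 0.5 to 0.7, either drug would have to cut movement by about 40%. A small shift is possible, especially with lithium, but we have no good reason to predict one that large.

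We might also wonder whether U87's ragged edges could mislead us, since these cells often enter a gap individually and can cluster without serum. Your stock already gives measurable half closure, though, and averaging widths across the same fields with one edge definition should leave this as modest scatter.

We should therefore expect final-to-initial width ratios of about 0.5 for vehicle, lithium and SB216763 alike, with no convincing difference among them. If lithium alone gave a higher ratio, a 20 mM NaCl control would help separate osmotic from lithium-specific effects, but the likeliest result is similar closure in all three groups.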